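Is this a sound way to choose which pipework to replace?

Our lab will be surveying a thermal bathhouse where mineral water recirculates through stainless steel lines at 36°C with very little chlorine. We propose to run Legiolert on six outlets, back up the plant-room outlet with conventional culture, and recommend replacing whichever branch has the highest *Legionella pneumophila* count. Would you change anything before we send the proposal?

A color change in a Legiolert well cannot prove what grew there. False positives can dominate one sampling point and keep saturating its trays even while another point in the same system reads truly, probably because other bacteria react with the substrate. Your plant-room culture therefore cannot validate the other five outlets.

That local pattern is known from a single port on PVC plumbing treated with copper and silver. With steel, mineral water and different flora, it is a risk to check. It matters because choosing the highest count could send the plumbers straight to a falsely positive branch.

The main change I'd make is to confirm all six outlets in the first round. Hold each tray after reading, draw from five to ten randomly selected positive wells, and test them by *L. pneumophila* qPCR. Run an aliquot spiked with the organism alongside them. Should it fail to amplify, dilute or purify the well contents and repeat. Do the same later for saturated or surprising trays, and for any tray used to justify replacement.

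If the budget allows, add an independent comparison at each outlet. Take 1 L and concentrate 850 mL on a 0.45 µm membrane for qPCR and culture on buffered charcoal yeast extract agar. Plate one portion untreated and another after 30 minutes at 50°C, and incubate both at 36°C for 5 days. Suspect interference where trays saturate but plates yield no *L. pneumophila*.

Tell the client that well testing provides no corrected count, that qPCR detects dead cells as well as live ones, and that false positives don't make an outlet safe. If vulnerable bathers need urgent protection, it must go ahead without waiting for confirmation.

Then write the decision rule into the proposal. Outlets that consistently confirm get their counts reported and move to spot checks, with fresh confirmation when conditions change. Outlets whose wells fail while the spike amplifies have unreliable counts and stay under confirmation. Recommend replacement only on the strength of plates and confirmed results.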